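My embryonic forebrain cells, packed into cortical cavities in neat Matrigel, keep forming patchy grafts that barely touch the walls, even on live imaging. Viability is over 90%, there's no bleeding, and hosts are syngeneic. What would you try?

My best bet is too much Matrigel, which may keep cells from spreading to the walls. Gaps in live animals rule out processing shrinkage.

1. Try 1 part Matrigel to 4 parts cold medium, at about 500,000 cells/µL. At roughly 2 mg/mL this is below the usual firm gel threshold, but it can still set and hold dense cells in a small cavity. Even 1:2 or 1:3 can leave gaps, while 1:5 can give smaller grafts. This may not hold in every lab, so pilot 1:3, 1:4 and 1:5 with your lot, comparing fill and wall contact at two weeks.
2. Matrigel can start setting in the tip. Keep the mix and tips ice cold, resuspend evenly and fill in one slow pass from the floor upward.
3. A film of CSF or saline can prevent adhesion and float the plug. Wick the cavity just before filling, then allow 10 to 30 minutes to set without irrigating.
4. The fill may be too sparse or contracting. Match its volume to the cavity, top up until flush, compare your cell density with double that if it's low, and cover with a coverslip.
5. Debris or injured tissue may recede from the graft. Cut clean walls, minimize suction and rinse before wicking.

To separate these, image immediately, then on days 1, 3 and 7. Immediate patchiness points to mixing or early gelling, a uniform plug with a clear rim to fluid, and widening gaps to contraction or wall loss. Set a leftover drop in a warm dish too, since patchiness there implicates the mix.

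If gaps persist, try fibrin at about 5 mg/mL fibrinogen and 1 to 2 U/mL thrombin, which grips wound surfaces better.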